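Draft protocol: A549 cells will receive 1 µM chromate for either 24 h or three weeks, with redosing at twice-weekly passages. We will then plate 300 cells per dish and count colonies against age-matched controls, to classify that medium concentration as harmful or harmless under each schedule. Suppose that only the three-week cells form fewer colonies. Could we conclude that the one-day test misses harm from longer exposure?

Comments: Short and long treatments are being paired at one dose, and what a treatment achieves early may not last. Candida yeast, for example, can decline for a day under fluconazole plus cyclosporin A and then regrow. Chromium in passaged A549 cells can likewise drop, to about a third of its first-day level, for unknown reasons.

That may happen here, but it misleads only when an argument relies on how much metal is inside. You are classifying a concentration in the medium, and lost colonies count as harm whatever the cells contain. The conclusion would stand.

1. Keep both arms at 1 µM.
2. Normalise each to its own control.
3. Compare them across independent experiments, and report harm by medium concentration and duration.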